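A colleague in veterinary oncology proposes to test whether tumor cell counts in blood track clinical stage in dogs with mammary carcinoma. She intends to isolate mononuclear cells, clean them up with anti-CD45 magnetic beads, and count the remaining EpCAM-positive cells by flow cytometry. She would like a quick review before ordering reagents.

The bead step stands out, because whatever it removes will never reach the detector. In people, some circulating tumor cells carry CD45, including cells imaged in breast cancer. Dogs may or may not share this trait, and her design leaves no way to find out.

She should omit the beads, block Fc receptors, and identify leukocytes in a single lineage channel. The human mixture is CD3, CD14, CD16, CD19, CD20 and CD56, so she needs canine-validated reagents covering the corresponding cell types. Live, EpCAM-positive, lineage-negative cells then become candidates regardless of CD45, which is read separately.

Even in humans this saves only some of the cells, as tumor cells can also show CD3, CD14 or CD16. She should set aside lineage-positive, EpCAM-positive events and judge them by microscopy, preferably backed by copy-number profiles against each dog's own leukocytes. Imaging both groups from equal blood volumes of several affected and healthy dogs will show whether single, CD45-positive, tumor-like cells rise above background.

My recommendation is to spend the bead budget on lineage antibodies and run that pilot first.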